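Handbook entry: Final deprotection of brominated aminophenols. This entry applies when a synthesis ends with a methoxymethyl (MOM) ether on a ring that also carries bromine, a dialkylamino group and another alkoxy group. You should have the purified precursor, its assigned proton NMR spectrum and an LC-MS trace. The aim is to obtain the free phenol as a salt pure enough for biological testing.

1. Locate the bromine. If it is para to the emerging hydroxyl and ortho to the amino group, use HBr. Methanolic HCl can remove that bromine or replace it with chlorine, probably because acid makes bromination reversible. Bromide releases only Br₂, which can restore the product.
2. Start from the free base and omit electron-rich scavengers. Hydrochlorides supply chloride, and scavengers could capture bromine permanently.
3. Dissolve in dry methanol at about 0.1 M and cool to −60 °C, because generating the acid releases heat.
4. Slowly add about 4 equivalents of acetyl bromide (0.30 mL per mmol) to form HBr.
5. Stir cold for 30 minutes, then at room temperature for about 12 hours. Confirm conversion.
6. Evaporate under vacuum without aqueous workup, which leaves the hydrobromide.
7. Check LC-MS for ions 78 (debrominated) and 44 (chlorinated) units below the ⁷⁹Br product ion, since NMR can miss the chloride.
8. Determine salt stoichiometry by elemental analysis, because the aniline may also be protonated.

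The evidence is narrow, so try each new substrate on a small scale.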